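Organisms enter an assay still shaped by where they have just been. I have been reading that Acinetobacter from an unshaken starter builds much more biofilm on glass than bacteria from a shaken one, even at equal starting density. Accumulated signals between cells probably prepare it to attach.

Winter cereals fit the pattern. Fluorescence from frozen and thawed leaves ranks hardiness poorly just after cold hardening, but better in late winter, possibly because membranes need natural frosts first. In both cases, the improvement comes before the assay begins.

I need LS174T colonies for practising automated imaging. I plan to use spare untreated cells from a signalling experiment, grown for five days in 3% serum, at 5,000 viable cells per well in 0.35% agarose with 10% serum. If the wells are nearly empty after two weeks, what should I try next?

I would be borrowing material with someone else's preparation built in, which a good assay recipe need not undo. The flask is my starter culture or winter field. Blaming the gel could waste another fortnight.

Unlike the leaves, these cells need gentler treatment. For unknown reasons, five days in 3% serum leaves LS174T forming almost no colonies, despite full serum in the agar. I will split the stock between 3% and 10% for five days and plate both together. Growth only after 10% would identify the problem and supply my colonies. If neither grows, I will check viability, gel and stock.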